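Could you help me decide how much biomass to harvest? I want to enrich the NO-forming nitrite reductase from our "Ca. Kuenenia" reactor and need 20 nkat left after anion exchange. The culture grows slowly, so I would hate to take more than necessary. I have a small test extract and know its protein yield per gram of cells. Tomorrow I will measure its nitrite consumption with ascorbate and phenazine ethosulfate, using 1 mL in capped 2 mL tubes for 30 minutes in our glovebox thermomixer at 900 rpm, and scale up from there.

The 900 rpm setting catches my eye. Mixing sounds helpful for removing inhibitory NO, yet shaken Kuenenia assays have given lower activity than unshaken ones. Your cramped headspace could also depress the rate, and any underestimate means harvesting too much.

First, switch the mixing off and seal 0.3 mL reactions in anoxic 20 mL vials, where NO can diffuse out unaided. Use 20–40 µg protein per mL in 200 mM phosphate, pH 6.2, with 1 mM ascorbate, 0.2 mM mediator and 0.5 mM nitrite.

Second, keep them dark at 30 °C and sample for two to four hours. Half an hour would consume only around a twentieth to a tenth of the nitrite.

Third, if you still favor mixing, test it against resting replicates, each with enzyme-free blanks, and keep it only if it wins. The warning rests on little evidence.

Finally, divide the blank-corrected linear rate in µM/s by protein in mg/mL to get nkat/mg. Expect anion exchange to lose 70% or more, so load at least 70 nkat. Your minimum harvest in grams is 70 divided by the product of specific activity and milligrams of extracted protein per gram.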